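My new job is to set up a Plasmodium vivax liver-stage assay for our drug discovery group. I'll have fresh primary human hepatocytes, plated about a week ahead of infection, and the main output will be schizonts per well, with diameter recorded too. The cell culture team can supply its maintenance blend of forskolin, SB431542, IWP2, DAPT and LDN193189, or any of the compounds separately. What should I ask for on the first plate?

I shouldn't accept the blend just because it maintains hepatocytes. With P. falciparum in week-old human cultures, it supports schizont number and size poorly, yet three components help on their own. IWP2 improves size and maturation, while SB431542 and DAPT each improve numbers. That pattern isn't established for P. vivax, so I'll use it to pick candidates and check them on my parasite.

Counts are my priority, which points to 10 µM SB431542 or 5 µM DAPT. I'll try DAPT in serum-free Williams' E with B27, next to the base alone and the complete blend. All three need the same donor, parasite batch and solvent, or I won't be able to attribute a difference to the medium.

I'll borrow the falciparum schedule: start the day after plating, refresh daily, break for three hours of inoculation with 10% heat-inactivated human serum, then restore each B27 medium. On day five, I'll count and size the schizonts.

I'm requesting those three conditions, and I'll build the assay on whichever gives the best vivax counts.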